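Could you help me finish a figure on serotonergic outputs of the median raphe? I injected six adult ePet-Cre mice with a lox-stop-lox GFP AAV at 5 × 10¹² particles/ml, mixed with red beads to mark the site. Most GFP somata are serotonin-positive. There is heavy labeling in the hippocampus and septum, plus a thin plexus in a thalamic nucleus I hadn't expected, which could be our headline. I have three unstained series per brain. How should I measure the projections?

Before measuring anything, establish that the GFP axons in each target are serotonergic, starting with the thalamus. Your vector can produce some GFP in neurons lacking Cre. At titers like yours, allow for about one ascending axon in a hundred to one in ten being non-serotonergic, varying between mice. That would hardly change the hippocampal result, but it could explain a thin plexus. Soma counts cannot tell you whose axons these are. How often leak creates a false target is unknown, so test yours as follows.

1. Develop one series for GFP with nickel-DAB to catch faint fibers. Shortlist areas with tortuous, varicose axons, treating straight, smooth ones as fibers of passage.
2. Triple-label the adjacent series, from injection site to farthest target. Use chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000), diluted in PBS containing 0.2% gelatin and 0.25% Triton. After 48 hours at 4°C, wash and add donkey secondaries in separable colors (1:200, two hours, room temperature). Adjust dilutions until thin serotonin axons are crisp.
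3. Acquire confocal stacks of every shortlisted area with a 63×/1.4 lens and a one Airy unit pinhole. Accept a fiber only when SERT or serotonin runs along it through consecutive planes, which excludes chance crossings. This decides what enters your figure.
4. For each mouse and area, report specificity as double-labeled GFP length divided by all GFP length.
5. Tabulate GFP-only fibers separately as unconfirmed, because weak staining can hide a true serotonin axon. Check that neighboring GFP-negative serotonin axons stained at that depth.
6. Inject Cre-negative littermates and search the same areas. They can expose leak, although they cannot identify any axon in your six mice.
7. Outline the source using GFP somata, since virus travels well beyond beads.

Make the thalamus your headline only if its fibers pass step 3.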